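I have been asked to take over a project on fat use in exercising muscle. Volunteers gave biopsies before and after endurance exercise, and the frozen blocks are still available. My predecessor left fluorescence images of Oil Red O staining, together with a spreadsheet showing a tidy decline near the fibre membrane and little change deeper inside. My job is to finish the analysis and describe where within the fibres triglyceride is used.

The tempting conclusion is that fibres draw on their outer store first. However, Oil Red O could give this picture even if lipid fell evenly throughout. Its background may obscure droplets, and it may stain membrane lipids near the edge. Tidy results cannot reassure me, because every section had the same dye. My priority is therefore to repeat the measurement with BODIPY 493/503.

1. I will mount each person's paired cryosections on one slide, fix them, label fibre type and laminin, and apply BODIPY for 20 minutes in darkness.
2. I will excite at 488 nm and record my emission window. Collecting 570–650 nm, well above the green peak, has been proposed to favour triglyceride.
3. I will image within about a day, since droplet counts can drop even while stained area holds.
4. I will separate the centre from a peripheral band, trying both 2 µm and 5 µm. The narrower band may better represent subsarcolemmal lipid.
5. Using uniform thresholds, I will calculate 100 × stained area / region area, record droplet density and size, and test the region-by-time interaction.
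6. I will begin with at least 13 fibres per type per biopsy, refining that number by repeatedly subsampling a larger pilot set.
7. I will measure the same fibres in serial sections and check that my effect exceeds the coefficient of variation, 100 × SD / mean. I expect roughly 5–10%.

If the centre now loses lipid too, the peripheral-only story goes. Should restaining fail, I can describe the old staining changes, but I must say that central depletion may have been missed. Whole-fibre trends are safer.

The evidence for preferring BODIPY is limited and does not prove it unbiased. If the conclusion hinges on a fine regional difference, I will seek electron microscopy as an independent check.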